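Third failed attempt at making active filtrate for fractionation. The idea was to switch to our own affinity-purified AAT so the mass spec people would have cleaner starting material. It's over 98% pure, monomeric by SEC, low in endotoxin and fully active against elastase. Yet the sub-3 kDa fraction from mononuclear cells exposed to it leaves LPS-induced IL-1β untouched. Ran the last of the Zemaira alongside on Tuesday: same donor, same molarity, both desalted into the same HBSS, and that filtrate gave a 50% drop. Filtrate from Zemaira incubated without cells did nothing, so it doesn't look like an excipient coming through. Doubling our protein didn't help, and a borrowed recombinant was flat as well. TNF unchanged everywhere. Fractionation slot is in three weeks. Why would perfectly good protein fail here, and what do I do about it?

Most likely your protein's single cysteine, Cys232, is disulfide-capped, which none of your checks would detect. Filtrate activity seems to need that thiol free. Zemaira's manufacture includes a reducing step, whereas affinity purification and desalting leave the cap on, and recombinant AAT can be capped too.

Run a fluorimetric thiol assay on each desalted protein, including any traces of Zemaira. Divide blank-corrected thiol molarity by protein molarity (4 mg/ml is about 77 µM). I'd expect yours to be near zero, so doubling it wouldn't help.

For the slot, go back to Zemaira. Order it today or ask the pharmacy for expired vials, preferably from the same lot. Confirm thiols and activity with two or three donors in week one, then make, pool and assay the bulk filtrate, serum-free, in week two. Freeze it at −80 °C in low-binding tubes and test a thawed aliquot. Save whatever remains of Tuesday's filtrate as your reference. Screen any substitute for thiols first. Prolastin is thiol-poor and unlikely to work.

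The thiol's role isn't proven, so test it alongside. Treat your protein with 1 mM DTT for 30 minutes at room temperature, desalt twice, recheck thiols and use it promptly. Include identically processed buffer and a cell-free filtrate, since leftover DTT passes the filter. Conversely, block Zemaira's thiol with N-ethylmaleimide and desalt. If yours gains activity and Zemaira loses it, you have both your explanation and your clean starting material.

If activity doesn't follow the thiol, consider a co-purifying protein, cleaved or polymeric AAT, or a bound peptide or lipid. Separate Zemaira by SEC and test the early, monomer and late fractions, plus a recombined pool, at their original proportions. Activity outside the monomer peak points to a contaminant or polymer. Also pass it over your affinity column. Active flow-through suggests a component your purification discards, so screen your own side fractions, while an active eluate suggests an AAT form or bound cargo. If only the mixture works, you need both, and if nothing does, suspect column retention or the elution conditions.

Your untreated protein still gives the mass spec people something valuable: a matched inactive filtrate. Submit it with the active and cell-free Zemaira filtrates, all through prerinsed filters. The mediator is unknown but may be a small thiol that oxidises during handling, so measure filtrate thiols immediately and alkylate a separate aliquot for cysteine and glutathione analysis. For peptides, request a search against the whole human proteome without enzyme specificity.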